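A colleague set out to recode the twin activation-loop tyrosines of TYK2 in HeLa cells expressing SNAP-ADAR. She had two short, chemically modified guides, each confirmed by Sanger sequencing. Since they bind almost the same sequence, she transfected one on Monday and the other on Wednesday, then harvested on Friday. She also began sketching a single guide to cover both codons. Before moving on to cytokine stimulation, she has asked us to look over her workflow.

She should put both existing guides in the same transfection mix, each at its validated dose, and shelve the new design. Her schedule assumes that a stabilized guide occupies its site and shuts out its neighbor. These guides appear instead to leave soon after binding, with the edit staying behind. Staggering also has a cost: editing fades after about three days in rapidly dividing cells, so Monday's edit may be waning by Friday.

For the cytokine assay, she can deliver the pair on Monday, repeat it at 48 hours, and stimulate at about 72 hours. That timing comes from single-guide work and may need adjusting for TYK2 turnover.

Joint delivery has modest support and is not a proven optimum. She should therefore also run each guide with a non-overlapping, enzyme-recruiting filler at the same total dose. After blocking residual guides with complementary DNA, she can reverse-transcribe, amplify, sequence, and compare G/(A+G). Reduced editing with any partner suggests limiting enzyme or delivery and calls for titration. Only a reduction peculiar to the overlapping pair would justify returning to staggering or redesign.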